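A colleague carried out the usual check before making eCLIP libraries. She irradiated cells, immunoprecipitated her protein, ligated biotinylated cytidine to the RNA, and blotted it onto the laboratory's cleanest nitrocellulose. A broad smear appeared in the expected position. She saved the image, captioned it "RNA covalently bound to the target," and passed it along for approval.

A smear on nitrocellulose can include RNA that was never crosslinked. The amount depends on the product, and her cleanest membrane could be the most retentive. Sparse evidence puts it near a tenth of the signal, occasionally beyond a fifth. She should repeat the blot beside an equal unirradiated sample, measure both excision areas in one unsaturated image, subtract local background, and express the unirradiated value as a percentage of the irradiated one. Her caption should give that percentage and say "enriched for crosslinked RNA." Libraries can proceed, as this background rarely shifts input-normalized enrichment much.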